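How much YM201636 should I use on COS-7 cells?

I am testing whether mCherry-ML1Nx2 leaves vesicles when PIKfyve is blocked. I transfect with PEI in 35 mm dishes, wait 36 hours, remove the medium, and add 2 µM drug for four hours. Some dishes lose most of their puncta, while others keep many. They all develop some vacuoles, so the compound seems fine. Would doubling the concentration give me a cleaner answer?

Try washing before you change the concentration. YM201636 has been seen to precipitate with various transfection reagents, and removing the medium once leaves residue that could give each dish a different dissolved dose. Waiting 36 hours is not known to prevent this. Your vacuoles only establish that some drug is active, as HeLa cells show mild effects with just 100 nM.

Take off the old medium, gently add about 2 mL of warm, drug-free complete medium, rock, and aspirate. **Do this at least three times**, for controls too, and keep the cells from drying. Then add inhibitor made up in unused medium.

This advice comes from bench experience, and I cannot say how much PEI in particular matters. You can check by giving mock-transfected and untransfected cells the same drug medium. Weaker vacuolation in the mock dish, or particles absent from your transfected vehicle dish, calls for further washing.

Once delivery looks sound, work out dose and timing in washed COS-7 cells. If puncta remain, try 30 to 100 nM apilimod for four hours, and remember that this probe's specificity for PI(3,5)P2 is disputed.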